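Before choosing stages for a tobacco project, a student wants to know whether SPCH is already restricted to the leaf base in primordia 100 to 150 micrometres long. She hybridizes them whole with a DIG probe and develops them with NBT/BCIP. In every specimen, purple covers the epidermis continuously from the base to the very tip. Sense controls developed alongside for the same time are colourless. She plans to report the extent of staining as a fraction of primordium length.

The stain reaches the tip, so her conclusion does not depend on any unstained region. The appropriate measurement follows from how the colour forms.

Bound probe recruits alkaline phosphatase, which deposits a precipitate. Given clean sense controls, visible precipitate is evidence of transcript, although some expressing cells may yield too little to see. Let L be primordium length, S the distance from the base to the farthest specific stain, and E the distance to the farthest expression. Then S ≤ E ≤ L.

When staining stops partway up a leaf, undetected isolated cells can make E larger than S. Locating that boundary calls for tyramide-amplified fluorescence and confocal imaging of cleared tissue. In these specimens S equals L, so E must also equal L. Greater sensitivity could not lengthen the domain.

She should proceed with her existing preparations, measure S/L for each, and report it alongside primordium length and the sense controls. She can conclude that SPCH extends to the apex and is not restricted to the base at this stage.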